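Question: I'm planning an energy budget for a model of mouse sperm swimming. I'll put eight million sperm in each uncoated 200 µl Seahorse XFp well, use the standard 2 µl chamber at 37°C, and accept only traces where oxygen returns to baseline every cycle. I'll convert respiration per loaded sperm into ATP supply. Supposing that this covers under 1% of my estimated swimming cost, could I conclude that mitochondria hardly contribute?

Best answer: Most readers will suspect that so many sperm are suffocating, but your requirement for full oxygen recovery already excludes wells that progressively run out of it.

Look instead at whether the top and bottom of your fraction refer to the same cells. When activity is recorded from a small pocket of a suspension and shared out over the whole population, each member looks less active than it is. Your probe closes off one hundredth of the well, containing about 80,000 sperm, and you would divide their oxygen use by eight million. The ATP estimate would be about 100 times too low. An apparent contribution of 0.5% could really be half the budget, so your conclusion wouldn't follow.

Keep the loading, and leave the sperm unattached. At eight million per well they give stable oxygen consumption and acidification rates, because mixing resupplies oxygen between measurements. Use cycles of two minutes' mixing, one minute's waiting and three minutes' reading, discard the first two, and average the third to sixth. To isolate mitochondrial respiration, subtract what remains after rotenone plus antimycin A, at 1 µM each. When the run ends, mix each well and count a 10 µl sample. The number to feed into your ATP calculation is mitochondrial rate / (sperm per µl × 2 µl).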